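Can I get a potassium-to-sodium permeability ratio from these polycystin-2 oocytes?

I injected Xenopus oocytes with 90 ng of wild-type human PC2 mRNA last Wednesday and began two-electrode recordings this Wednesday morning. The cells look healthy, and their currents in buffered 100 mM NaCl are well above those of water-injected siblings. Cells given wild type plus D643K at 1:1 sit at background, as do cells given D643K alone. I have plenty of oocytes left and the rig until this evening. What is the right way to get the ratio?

Most people would swap sodium for potassium and measure the shift in reversal potential, and you should do exactly that this afternoon.

That approach fails with wild-type PC2 when people record after the customary few days. At days 3–5, even your dose produces no detectable channel current, so any reversal potential belongs to the oocyte's background. Wednesday to Wednesday is seven days, however, and you have a clear current that D643K suppresses. You need neither more incubation nor the F604P gain-of-function mutant, which is an unreliable guide to wild-type behavior.

1. Prepare 100 mM NaCl and 100 mM KCl with the same buffer and pH. Add no calcium, because it reduces the current in both directions.
2. Connect the bath through an agar bridge and zero your electrodes. The shift will be small, so a few millivolts of offset matter.
3. Start in NaCl, holding at −50 mV. Run 400 ms pulses from −100 to +100 mV, spaced by 20 mV, and read the current as each pulse ends.
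4. Exchange fully into KCl and repeat. You should see more inward current and a straighter curve.
5. Return to NaCl, and discard cells that fail to recover.
6. Put the water-injected siblings through the same routine, and subtract their mean curve in each solution.
7. Interpolate each zero-current voltage and correct for junction potentials.
8. For each cell, calculate P_K/P_Na = exp[F(E_K − E_Na)/RT], where RT/F is about 25.4 mV at room temperature. A shift of +7 mV, for instance, corresponds to about 1.3.

Report the mean and spread, and repeat with another frog's oocytes. Expect a modest preference for potassium, and describe it as a property of PC2 overexpressed at the oocyte surface.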